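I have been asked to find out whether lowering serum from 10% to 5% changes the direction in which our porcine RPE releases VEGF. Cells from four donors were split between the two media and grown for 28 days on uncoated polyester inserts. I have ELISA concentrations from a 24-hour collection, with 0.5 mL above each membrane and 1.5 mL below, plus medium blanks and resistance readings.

The main thing is to turn concentrations into amounts, because the lower chamber holds three times as much medium. After subtracting the matching blank, I will calculate (basal concentration × 1.5 mL) ÷ (apical concentration × 0.5 mL). A value above one means that more VEGF accumulated basally.

Is there any reason to distrust that ratio? It can mislead when a collection of about four hours is used to rank coatings for cell polarity. Properly polarized cells on coated inserts can then read flat or reversed, and I would rank by basolateral:apical BEST1 staining instead. But all my inserts are uncoated, so no coating separates the groups. The collection also ran for a full day, and I was asked about secretion itself.

I will therefore use the ordinary ratio. I will check the resistance records for leaky monolayers, average replicate inserts within each donor, and compare the two media donor by donor. I will report the amounts alongside the ratios. This job needs no sectioning.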